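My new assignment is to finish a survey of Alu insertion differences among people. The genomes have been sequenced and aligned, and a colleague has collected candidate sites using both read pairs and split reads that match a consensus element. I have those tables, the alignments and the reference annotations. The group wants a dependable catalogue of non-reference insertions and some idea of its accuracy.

I should build two masks, one reaching 200 bp around 7SLRNA annotations for all calls, and another reaching one fragment length around reference Alus for pair-only calls. I'll take that length from the upper end of our measured distribution.

The first is needed because Alu's parent sequence, 7SL, still resembles it enough to attract matches, while its srpRNA label keeps it out of an Alu selection. The second is needed because normal pairs with outlying lengths can suggest insertions much farther from a reference copy than a token pad extends.

That wide mask hides a lot of genome, so I'll exempt uniquely anchored split reads, which don't rely on fragment size. This holds for long reads; if ours are short, I must validate calls adjoining Alus first. Pair calls also need two fragments on either side. Other repeats can remain.

Since the distances aren't established optima, I'll tune them using density-versus-distance plots for each evidence type, tracking known insertions lost. For accuracy, I'll send random calls from each method for PCR. Apparent gene disruptions get their own batch, as random sampling could miss a rare artifact.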